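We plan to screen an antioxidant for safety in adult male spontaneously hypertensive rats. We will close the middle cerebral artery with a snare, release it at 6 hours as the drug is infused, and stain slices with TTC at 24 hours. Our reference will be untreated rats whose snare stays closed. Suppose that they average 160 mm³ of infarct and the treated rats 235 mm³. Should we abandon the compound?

**Likely cause:** The groups differ in reflow as well as treatment. In this model, release at 6 hours can itself produce a 24-hour infarct about 1.5 times the permanent volume, with more swelling, even though release at 2 to 4 hours roughly matches permanent occlusion. A harmless compound could therefore give your reading. Edema correction should not be expected to remove the excess.

**Check:** Results differ between labs, so test this in your own hands. Randomize rats to 6-hour release or to permanent occlusion with a sham release. Match anesthesia and feeding, see that flow returns, and measure infarct and swelling blind 24 hours after occlusion began. If release gives larger infarcts, add an endpoint at 7 days or later before calling the difference extra tissue loss. If it does not despite confirmed reflow, stop allowing for an overshoot.

**Fix:** Run three concurrent groups: permanent occlusion, vehicle with 6-hour release, and antioxidant with 6-hour release. Keep the compound in the program until you have compared it with the reopened vehicle group.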